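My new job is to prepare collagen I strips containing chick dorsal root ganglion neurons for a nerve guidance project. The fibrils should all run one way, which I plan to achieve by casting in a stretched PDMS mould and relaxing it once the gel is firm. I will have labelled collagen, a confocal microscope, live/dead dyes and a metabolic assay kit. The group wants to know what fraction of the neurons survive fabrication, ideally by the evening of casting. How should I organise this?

A neuron that stains live two hours after casting can still be dead by day 3. Embryonic hippocampal neurons show this when a 50% stretch is held for 30 minutes at room temperature: most pass the early stain, and few last. It isn't established whether my sensory neurons do the same, so I need to check, and an evening count cannot tell me. Waiting for a firm gel would also buckle the fibrils and wrinkle the surface. Alignment comes from turning short, newly formed fibrils while the collagen is partly liquid.

I will use a well 0.35 mm deep in 1 mm PDMS, coat it for two hours with 2 mg/ml dopamine hydrochloride in 10 mM Tris, pH 8.5, then rinse and dry it. I will stretch it by 40%, at right angles to the direction I want the fibrils to take. Alignment levels off around 30%, so that is ample.

Next I will load ice-cold, neutralized collagen at 2.5 mg/ml with 2–4 million cells/ml. The step that matters most is letting go after about five minutes at room temperature. The strips then get 30 minutes at 37 °C, followed by medium.

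Our collagen may set at its own pace, so I will image the labelled fibrils just before release and after setting. Seeing none beforehand means I am too early, while long fibrils that end up buckled mean I am too late. If I must adjust, I will first try the earliest release that aligns well.

For comparison I will cast an unstretched gel with only the five-minute hold. Bench time without medium might itself be harmful, so a control left waiting could conceal a loss.

The group will get its survival figure on day 3, once I have run both live/dead staining and the metabolic assay against that control.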